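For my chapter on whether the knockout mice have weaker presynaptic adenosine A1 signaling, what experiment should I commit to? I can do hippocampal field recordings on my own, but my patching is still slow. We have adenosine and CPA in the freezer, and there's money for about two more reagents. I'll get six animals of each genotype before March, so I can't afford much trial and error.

Commit to CPA concentration-response curves on CA1 field EPSPs. This needs no patching, and CPA largely avoids the uptake and metabolism that complicate adenosine. Buy DPCPX to block A1 receptors and baclofen to test whether any deficit extends to other presynaptic Gi/o receptors.

1. Stimulate Schaffer collaterals every 20 to 30 seconds at about 32 °C, using paired pulses 50 ms apart. Collect an input-output curve, then 20 stable minutes at roughly half-maximal slope.
2. Apply 3, 10, 30, 100 and 300 nM CPA cumulatively, allowing 15 to 20 minutes each or until stable. A rising paired-pulse ratio with an unchanged fiber volley supports a presynaptic action.
3. In a second slice, apply 100 to 200 nM DPCPX alone to measure endogenous adenosine tone, then add CPA to confirm blockade.
4. In a third, apply 1 and 10 µM baclofen.

A rightward shift or smaller maximum with CPA, alongside normal baclofen responses, supports a selective A1 deficit, provided DPCPX enhancement is no larger in the knockouts. If it is larger, their own adenosine may already be activating the receptors, leaving CPA less to add. In that case, stretch the budget to adenosine deaminase and repeat the curve in 1 to 2 U/mL, which removes adenosine but spares CPA. Recovery would point to higher tone. Otherwise, if both CPA and baclofen responses weaken, suspect shared downstream signaling. Normal CPA responses with less DPCPX enhancement suggest lower adenosine tone.

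Rehearse on spare wild types, so the concentrations bracket your EC50. Then interleave genotypes blind and compare log EC50 per animal, remembering that six per group will only reveal fairly large differences. DPCPX clings to tubing, so run it last, then rinse with ethanol and water or replace the line.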